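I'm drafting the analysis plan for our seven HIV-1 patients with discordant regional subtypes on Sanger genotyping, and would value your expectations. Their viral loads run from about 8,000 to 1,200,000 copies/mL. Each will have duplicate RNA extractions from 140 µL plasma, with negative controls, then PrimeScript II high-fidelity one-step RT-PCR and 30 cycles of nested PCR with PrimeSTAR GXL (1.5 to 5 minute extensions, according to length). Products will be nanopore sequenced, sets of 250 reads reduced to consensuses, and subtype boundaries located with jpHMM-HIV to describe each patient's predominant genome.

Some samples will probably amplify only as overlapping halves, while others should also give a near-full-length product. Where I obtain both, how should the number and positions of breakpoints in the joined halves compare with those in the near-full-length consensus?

I start with what differs between the two routes. They share the plasma, enzymes and analysis, but use different primers and product lengths, and the longer product samples fewer intact RNAs.

Could template switching give one route extra breakpoints? Longer templates leave more unfinished strands to prime on other genomes, so I can't assume that this error cancels. However, switching between near-identical copies of one recombinant leaves its subtype map unchanged. A false boundary needs different subtypes or mosaics in the tube, and the same chimera must then dominate the reads. Switches scattered along the genome are outvoted in a 250-read consensus. An early switch could dominate if very few molecules amplified, which is most plausible at 8,000 copies/mL, where the whole extraction contains at most about 1,100 copies. Even then, it is unlikely to recur at the same position in the duplicate.

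I also wonder whether the two primer sets could favour different viruses in a dually infected patient, so that joining the halves invents a junction. Discordant Sanger subtypes make this worth considering, but a single recombinant is the likelier explanation. Substantial mixtures should also show up as disagreement in the overlap or as distinct groups of reads.

So I expect the joined halves and the near-full-length consensus to show the same number of breakpoints and the same subtype order, with positions agreeing within jpHMM's uncertainty intervals. Small shifts, roughly tens of bases or more in conserved stretches, reflect sparse informative sites. I would compare only the shared span in HXB2 coordinates, and run jpHMM after joining so that boundaries near the overlap have context on both sides. I would treat concordance across both extractions as the predominant genome, reserving limiting-dilution amplification for any patient with a mismatched overlap or an unreproducible breakpoint.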